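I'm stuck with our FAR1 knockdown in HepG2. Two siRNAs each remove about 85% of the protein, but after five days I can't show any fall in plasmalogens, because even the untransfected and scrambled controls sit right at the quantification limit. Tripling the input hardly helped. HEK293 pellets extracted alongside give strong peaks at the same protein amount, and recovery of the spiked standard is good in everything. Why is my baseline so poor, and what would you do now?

Your HepG2 cells most likely just contain very little plasmalogen. Levels in this line can be very low, though perhaps not in every stock, leaving no room to see a fall. Good spike recovery and strong HEK293 peaks argue against an extraction problem. Some of your trace signal may also come from serum, which FAR1 knockdown would not remove.

I would move the knockdown to HEK293, using both siRNAs, retransfecting on day three and harvesting around day six so the existing pool dilutes out. Control skin fibroblasts are another option and a good normal reference.

If you need HepG2, run these together first:

- Extract a solvent blank, complete medium and a cell-free dish carried through the washes. The poor gain from tripling input suggests background or, with MS, ion suppression. A post-extraction spike at both inputs will reveal suppression.
- Feed 10 to 20 µM hexadecylglycerol for 48 hours. This bypasses FAR1 and the peroxisomal steps, so a rise shows that downstream synthesis and detection work.
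- Feed hexadecanol in parallel, which bypasses only FAR1. A rise suggests fatty alcohol supply is limiting, whereas a response to hexadecylglycerol alone points towards GNPAT or AGPS.

Then try targeted LC-MS/MS of the main ethanolamine plasmalogens in well-washed cells grown in delipidated serum. Labelled palmitate incorporation into the ether chain can report new synthesis, whereas labelled alcohol would bypass your knockdown. If controls still aren't about five times above the quantification limit, screen another liver line, such as Huh-7, against control fibroblasts before transfecting again. Skip the SV40 large T-immortalized IHH line, which is plasmalogen deficient because it lacks PEX7, the receptor that imports AGPS.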